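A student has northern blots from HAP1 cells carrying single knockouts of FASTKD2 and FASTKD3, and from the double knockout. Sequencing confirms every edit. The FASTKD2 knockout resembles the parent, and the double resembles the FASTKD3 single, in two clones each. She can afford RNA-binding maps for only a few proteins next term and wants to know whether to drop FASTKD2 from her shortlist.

**1. Do these blots justify dropping FASTKD2?**

They do not yet. Some HAP1 stocks express no detectable FASTKD2, which would make her single knockout effectively parental and her double effectively a single. Sequencing and extra clones cannot reveal this. Other laboratories' HAP1 cells appear to express it, so she has to check hers.

**2. What should she measure before choosing?**

She should test the parent for all six FASTK members by RT-PCR and immunoblot, using 143B as the FASTKD2-positive line. She should blot both total lysate and enriched mitochondria, with a mitochondrial loading control. She should then blot the family in every clone, because a relative that rises could mask a defect, and one that falls could cause one.

**3. How does the outcome change her shortlist?**

If FASTKD2 appears only in 143B, it remains untested. She should judge it by a knockout in 143B, or by adding it to HAP1 beside an empty-vector control. If the whole family is expressed and the untargeted members hold steady, she can reasonably rank it lower for the transcripts she probed.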